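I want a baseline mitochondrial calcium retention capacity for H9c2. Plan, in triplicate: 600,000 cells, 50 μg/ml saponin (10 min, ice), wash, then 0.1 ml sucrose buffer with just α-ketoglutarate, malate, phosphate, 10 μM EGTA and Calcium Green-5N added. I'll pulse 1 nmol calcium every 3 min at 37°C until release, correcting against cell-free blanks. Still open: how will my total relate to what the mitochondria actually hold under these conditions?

If this baseline proved wrong despite clean blanks and agreeing triplicates, the cause would have to be something the cells bring, since cell-free wells cannot reveal it. The obvious candidate is the endoplasmic reticulum, which survives saponin and could remove calcium that is then credited to mitochondria. To matter, it would need to take up at least a pulse or so. However, its pump requires MgATP, and permeabilization and washing remove most cytosolic nucleotides and magnesium. The buffer replaces neither, and respiring mitochondria cannot sustain ATP export without ADP. Reticular uptake should therefore be negligible, and passive binding to cell material should be small beside phosphate-supported matrix loading.

A second route to error is counting calcium that never entered. In 0.1 ml, 10 μM EGTA amounts to 1 nmol, so it can absorb about one pulse at most. That matters if release comes after only a few additions, but the blanks contain the same EGTA and dye and account for it. What remains is calcium still free near the endpoint, especially the last pulse, which may be only partly taken up. The trace shows this directly, and the calibrated residual can be subtracted.

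The blank-corrected total should therefore be a good estimate of the calcium the mitochondria took up before release, to within roughly one 1 nmol pulse if earlier pulses clear, and slightly high if the triggering pulse is counted in full. It excludes their starting calcium, which should be comparatively small. The plan can run as written, with the result reported as nmol per 600,000 cells in this buffer. The absence of adenine nucleotides and magnesium favours earlier pore opening than in a living cell, but that is a real lowering of capacity under these conditions, which the assay will report faithfully.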